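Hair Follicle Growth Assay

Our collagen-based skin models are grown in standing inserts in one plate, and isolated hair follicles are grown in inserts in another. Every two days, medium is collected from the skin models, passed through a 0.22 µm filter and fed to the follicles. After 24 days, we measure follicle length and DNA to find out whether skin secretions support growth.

Length and DNA reflect a specimen's own growth provided that no outside cells have joined it. When tissues share a well for weeks, fibroblasts can reach the neighboring insert and coat its contents. Evidence for that is slight and differs between labs, so check with a source marker if you ever use shared wells. Here the plates are separate and only filtered medium moves between them, so the usual analysis applies.

1. Incubate control medium over cell-free gels, then filter it identically, because aging and filtration can alter medium.
2. Assign follicles randomly within each donor, so that donor differences do not favor one group.
3. Feed both groups equal volumes on the same schedule, to keep handling comparable.
4. Subtract starting length from final length, because follicles begin at different sizes.
5. Compare elongation and DNA between groups across independent experiments, since follicles sharing a well are not independent replicates.
6. Report any benefit as a contact-independent effect of conditioned medium. Cell tracing is unnecessary because skin cells have no route to the follicles.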